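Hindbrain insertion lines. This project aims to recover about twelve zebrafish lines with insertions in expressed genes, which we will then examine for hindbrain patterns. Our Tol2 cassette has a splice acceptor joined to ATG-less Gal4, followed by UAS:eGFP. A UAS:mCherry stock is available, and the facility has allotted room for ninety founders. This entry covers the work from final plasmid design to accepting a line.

1. Build the cassette with Gal4-VP16. Gal4-FF is tempting because it avoids overexpression toxicity, but such harm has not been apparent in Gal4-VP16 fusion traps. Choosing Gal4-FF risks ninety founders and no lines, probably because a weak activator, fused and expressed at native levels, gives too little signal.

2. Test any weaker candidate beside Gal4-VP16 before requesting nursery space. Support for step 1 is limited to a single backbone, and this checks ours. Deliver about 25 pg of plasmid per embryo, with or without 25 pg of transposase mRNA.

3. Photograph three-day larvae at one exposure. The plasmid-only group should be dark. Almost every transposase recipient should have green cells, with 20–30% bright or broadly labeled. Redesign a dimmer construct, because dimness warns of failure months ahead.

4. Rear only the brightest 20–30%. At roughly seven founders per line, twelve lines need about 85 founders. Recalculate as crosses come in. After N founders without success, the 95% ceiling on yield is about 3/N, so do not count on more tanks to rescue the screen.

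5. Mate founders directly to UAS:mCherry fish. Keep offspring that are both green and red. Green-only patterns are enhancer traps, which may approach half of the candidates.

6. Locate each insertion by inverse PCR or 5′ RACE. Verify that the fusion is in frame and inherited with the fluorescence, so that the pattern is assigned to the right gene.

7. Quantify normal transcript in homozygotes. Some insertions leave almost none and others leave nearly a third, so a trap is not automatically a null.

8. Recross fading lines to UAS:mCherry before discarding them. Red signal shows that Gal4 remains active despite a silenced eGFP.

9. Record that proteins with signal peptides will probably be missed. Adding a 2A peptide is an untested remedy that might remove the apparent bias toward insertions near gene starts.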